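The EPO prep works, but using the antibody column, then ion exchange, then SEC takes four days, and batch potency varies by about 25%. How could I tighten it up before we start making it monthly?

Start with the antibody elution, my first suspect for the variation if you use acid. Time at low pH can aggregate EPO and remove sialic acids. Collect into a tenth volume of 1 M Tris pH 8, fix the load and contact time, and re-equilibrate the column immediately.

Before changing much, assay retained batches together against one reference on three occasions, because a bioassay alone can vary by 25%. If the differences persist, compare them by isoelectric focusing and analytical SEC. Shifted isoforms point to harvest conditions or pooling, and aggregates point to handling. Less sialylated EPO often looks more potent in cells but is weaker in vivo.

To save time, desalt the neutralised eluate into 20 mM Tris pH 7.5 and load the anion exchanger that same day. Use one gradient run, to about 300 mM NaCl, to set fixed wash and elution steps that select the same isoforms each month. Harvest on a fixed day at high viability too, since dying cells release sialidase.

If the ion exchange pool already meets your aggregate and purity limits, replace preparative SEC with a buffer exchange, which should bring you to two days. Otherwise, run SEC overnight. Split one harvest between the old and new processes before committing to the change.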